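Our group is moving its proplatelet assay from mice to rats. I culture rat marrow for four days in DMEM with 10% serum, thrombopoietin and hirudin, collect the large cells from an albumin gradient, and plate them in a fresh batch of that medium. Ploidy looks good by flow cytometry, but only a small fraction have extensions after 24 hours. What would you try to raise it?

I would first test removing serum at the final plating. In mouse cultures, this increases the share of cells making proplatelets within a day, apparently by arresting them in G1, when almost all extension occurs. Replating in growth medium forfeits that gain. Laboratories have had mixed results even with mice, so treat the benefit in rats as something to verify.

1. Leave your four days in serum unchanged, since earlier arrest could restrict polyploidization.
2. Directly after enrichment, rinse gently without serum and divide the cells between warm, serum-free DMEM and your complete medium. Match their thrombopoietin.
3. Include serum-free wells with and without hirudin. Starved mouse marrow cells respond without it, despite usually needing it in serum.
4. Take hourly images for 24 hours and score 100 × proplatelet-bearing megakaryocytes / all megakaryocytes.
5. Repeat with at least three separate marrow preparations.

Adopt the change if the absolute number of productive cells rises, survival holds up, and the extensions are beaded and tubulin-rich. A higher percentage alone could simply reflect the loss of round cells.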